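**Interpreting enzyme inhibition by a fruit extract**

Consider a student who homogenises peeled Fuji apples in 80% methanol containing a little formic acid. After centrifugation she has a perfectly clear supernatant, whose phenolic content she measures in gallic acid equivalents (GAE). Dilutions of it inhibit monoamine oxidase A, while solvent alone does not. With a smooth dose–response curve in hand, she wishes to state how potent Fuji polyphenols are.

She must first check for protein. Even clear methanolic apple extracts can retain substantial thaumatin-like protein, and that fraction also inhibits monoamine oxidase A, so her curve may overcredit polyphenols. She should run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE, looking for a Coomassie band near 33 kDa. If it appears, she should separate the extract by non-denaturing gel filtration and assay the protein and band-free polyphenol pools individually, reporting protein units and remeasured GAE respectively. The evidence covers only one cultivar in vitro, which makes her own gel essential.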